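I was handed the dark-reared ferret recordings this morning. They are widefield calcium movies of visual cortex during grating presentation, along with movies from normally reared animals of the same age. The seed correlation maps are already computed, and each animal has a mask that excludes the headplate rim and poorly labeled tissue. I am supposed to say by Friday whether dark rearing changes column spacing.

I could just run the wavelet code and compare groups, but I don't yet know that the dark-reared maps are modular. The code will name a wavelength regardless. If the whole field rises and falls together, it may fit the mask's boundary and land near a believable ferret spacing, a little under a millimeter. Small error bars wouldn't reassure me, because our masks all look alike.

So I need to know what each mask gives by itself. I'll fill it with a constant correlation and rerun the fit with every setting unchanged. I must check whether we subtract the mean, because then I'll need a smooth, nonperiodic decay with matched noise instead.

That gives me two numbers per ferret. I'll run a paired test within each rearing group and record the confidence interval of the difference. I'll also look for repeating patches in broadly filtered maps.

Only if both groups pass both checks will I compare spacings. If one fails, I'll write that its evoked spacing couldn't be established, which leaves open whether it has modules.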